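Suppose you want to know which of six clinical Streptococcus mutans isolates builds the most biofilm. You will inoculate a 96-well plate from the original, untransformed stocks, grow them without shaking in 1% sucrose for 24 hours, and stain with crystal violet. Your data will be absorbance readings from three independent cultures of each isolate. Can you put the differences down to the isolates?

Yes, you can. Some of you may hesitate, because this organism in this medium can mislead people who work with fluorescent strains. A clinical isolate can spread as a lawn when it carries a GFP construct and gather into clumps when it carries an mCherry construct. Which part of the labeling does that is unsettled, but it is why we image a labeled strain beside its parent before trusting it.

Now look at what goes into our wells. These cells were never transformed. We have added no reporter, plasmid or resistance marker, and we apply no selection. The only color is the crystal violet, which arrives after growth is over. Building reporter strains and swapping their colors would tell you nothing about this assay.

So match the starting densities, include wells of medium alone, and wash every well in the same way. Stain, dissolve the bound dye, read the absorbance and subtract the blank. Average the wells within each culture, and compare the six isolates using the independent cultures as your replicates.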